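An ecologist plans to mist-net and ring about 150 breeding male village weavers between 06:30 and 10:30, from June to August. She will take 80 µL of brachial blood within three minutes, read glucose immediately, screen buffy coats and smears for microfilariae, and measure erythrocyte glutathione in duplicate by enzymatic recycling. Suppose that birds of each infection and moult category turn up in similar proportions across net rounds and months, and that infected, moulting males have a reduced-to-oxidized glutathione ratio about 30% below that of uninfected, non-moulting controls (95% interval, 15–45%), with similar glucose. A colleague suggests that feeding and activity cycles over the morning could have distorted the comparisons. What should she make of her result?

Let's start with what we are measuring. Glucose responds to feeding, exertion and handling, although bleeding within three minutes limits the last. The recycling assay measures total glutathione and, with the reduced form masked, the oxidized fraction. Their balance could plausibly drift with morning activity.

Now imagine that infection and moult made no difference. For the clock to create a 30% gap, we would need both a substantial drift and groups caught at different times. Even if the ratio fell by 30% from early to late morning, a ten-percentage-point excess of late captures in one group would produce a gap of only roughly 3–4%. Here the categories are similarly spread across rounds and months, so daily cycles mainly add scatter, which the interval already reflects. Similar glucose fits that picture, though the balanced sampling is our stronger argument.

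She should therefore keep her result: infected, moulting males have a more oxidized erythrocyte glutathione balance, with a ratio about 30% lower (15–45%) and no evident glucose difference. Adding capture time to the model may sharpen the estimate but should barely move it. This is an association with the combined state, and we would use her infected-only and moulting-only birds to separate the two contributions.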